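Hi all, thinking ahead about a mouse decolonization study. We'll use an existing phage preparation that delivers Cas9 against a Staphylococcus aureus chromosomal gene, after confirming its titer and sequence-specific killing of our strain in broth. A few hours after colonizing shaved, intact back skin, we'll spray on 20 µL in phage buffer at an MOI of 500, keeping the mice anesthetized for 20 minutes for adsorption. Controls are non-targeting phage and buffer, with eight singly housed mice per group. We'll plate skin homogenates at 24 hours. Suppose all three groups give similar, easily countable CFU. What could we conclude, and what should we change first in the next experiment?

Easily countable colonies in every group would mean that colonization and recovery worked, so a detection floor isn't hiding the effect. Single housing rules out exchange between cage mates, and the broth test makes a dead preparation or a wrong guide unlikely. Eight mice per group could miss a modest reduction, but should reveal the large drop wanted for decolonization unless the scatter is extreme.

So I need to think about what differs between broth and a mouse's back. An MOI of 500 is nominal, and some bacteria may shelter in follicles, but a few hours on intact skin leaves little time for a mature biofilm or deep invasion. Anesthesia prevents grooming while the phage adsorbs. It doesn't prevent evaporation, though, and 20 µL sprayed thinly over warm skin will probably dry within minutes, on bacteria that have already been drying for hours.

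That matters twice. Phage needs liquid to diffuse to a cell, and injected DNA does nothing until the cell transcribes it, makes Cas9 and loads the guide. Desiccated, poorly nourished S. aureus can survive with very little protein synthesis, then grow perfectly well on a plate. The broth test supplies exactly the water and metabolic activity that the skin may withhold. Raising the MOI or redesigning the guide would repair neither shortage, and longer anesthesia would mostly extend the time spent dry.

Similar counts would therefore show only that this preparation, sprayed in buffer, produced no detectable reduction at 24 hours. They wouldn't show that Cas9 targeting cannot work on skin, or distinguish failed delivery from failed expression or early killing followed by regrowth. Drying is my leading explanation, although those counts alone couldn't prove it.

I would change the vehicle first, applying the same dose in a phage-compatible hydrogel that keeps the site moist for hours. Both control groups should get the same gel, since moisture itself can alter bacterial numbers, and the strain, timing and readout should stay as they are.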